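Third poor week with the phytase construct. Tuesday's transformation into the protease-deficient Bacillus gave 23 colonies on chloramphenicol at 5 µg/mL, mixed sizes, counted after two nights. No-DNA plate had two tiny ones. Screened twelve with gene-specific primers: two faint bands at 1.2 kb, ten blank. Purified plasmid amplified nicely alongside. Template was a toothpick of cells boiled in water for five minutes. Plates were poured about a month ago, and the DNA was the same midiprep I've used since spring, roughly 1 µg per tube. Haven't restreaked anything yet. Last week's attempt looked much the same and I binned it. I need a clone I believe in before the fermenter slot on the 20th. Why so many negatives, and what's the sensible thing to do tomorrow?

My best bet is that the PCR is missing real transformants. Bacillus lyses poorly in boiling water, and purified plasmid doesn't control for that. Some small colonies are probably background from old plates and long incubation, but 23 against two is encouraging, so keep the plate.

Tomorrow:

1. Restreak eight to twelve colonies, including both faint positives and the largest others, on fresh chloramphenicol at 5 µg/mL beside the untransformed host. Real transformants should grow overnight. Start selective broths too.
2. Suspend a pinhead of cells in 30 µL TE with 2 mg/mL lysozyme, incubate for 20 minutes at 37 °C, boil for ten, spin, and use 1 µL in a 35-cycle PCR.
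3. Include host lysate with and without about 1 ng of plasmid. If the spiked reaction fails, you have inhibition, so dilute the lysates tenfold.
4. Check whether the host is WB800N. Its chromosome carries pBR322 and cat sequences, so a shuttle vector can recombine there and give resistance without free plasmid, with or without your gene. Keep to gene-specific primers, as bla and ColE1 primers should amplify from this host alone.

The next day, miniprep the broths with a lysozyme step. Confirm two or three by digest beside the original plasmid and by sequencing, passing through E. coli if yields are poor. Freeze stocks immediately and check phytase activity against the host before the 20th.

If colonies regrow but lack the gene, suspect deletion and digest the midiprep, since amplification doesn't prove it is intact. If WB800N clones lack free plasmid, switch to a host without vector remnants, such as KO7. If nothing regrows, retransform onto fresh plates. For natural competence, use plasmid from a recA-positive E. coli, which supplies the multimers Bacillus needs.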